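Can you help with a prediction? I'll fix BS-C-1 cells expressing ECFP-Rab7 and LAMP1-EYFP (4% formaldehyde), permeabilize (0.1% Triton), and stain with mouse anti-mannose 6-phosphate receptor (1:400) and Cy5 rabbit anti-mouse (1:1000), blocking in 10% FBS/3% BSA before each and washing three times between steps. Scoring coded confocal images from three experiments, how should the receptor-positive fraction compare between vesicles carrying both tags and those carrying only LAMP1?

Let's follow the receptor first. It carries hydrolases from the trans-Golgi network to endosomes, releases them as the lumen acidifies, and is retrieved before the compartment becomes a mature lysosome. Vesicles carrying both Rab7 and LAMP1 include late endosomes that still hold some receptor, along with endolysosomes that have lost it. Vesicles with only LAMP1 should be weighted towards terminal lysosomes, so we expect less receptor there.

Could the tags blur that distinction? Overexpressed Rab7 can extend onto lysosomes, while some LAMP1-only objects may be newly made carriers or vesicles with Rab7 below detection. These effects would narrow the gap. To reverse it, though, receptor-bearing structures would have to make up a substantial share of the LAMP1-only group, which is unlikely at moderate expression.

We should also consider where the receptor is brightest. Much of it sits around the Golgi, where late endosomes crowd together, so chance overlap could inflate the double-tagged group. That could affect the size of the difference, but it should be modest if we score resolved vesicles and compare similar regions of the cell.

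Finally, FBS contains soluble cation-independent receptor, which might compete for a cross-reactive antibody. Here the serum is a blocking step, with washes between steps, so little should remain. Any loss of signal would also apply to both vesicle classes and is unlikely to change their order.

So we predict a higher receptor-positive fraction among vesicles carrying both tags, with a low fraction among those carrying only LAMP1. We should still expect many double-tagged vesicles to be receptor-negative, because Rab7 can remain after the receptor has been retrieved. The staining plan is suitable for that comparison, although the exact percentages will depend on expression level and scoring threshold.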